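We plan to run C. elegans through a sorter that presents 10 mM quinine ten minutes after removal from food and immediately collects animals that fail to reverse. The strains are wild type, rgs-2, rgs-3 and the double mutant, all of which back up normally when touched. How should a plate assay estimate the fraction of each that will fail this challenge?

Poor locomotion is the obvious worry, but normal backing after touch shows that these animals can reverse.

A subtler concern is that impaired strains are being judged at one early moment, when a late responder is indistinguishable from a nonresponder. A three-day cancer drug assay can similarly miss resistance, probably because slowly dying cells are counted as survivors. Indeed, these mutants turn hypersensitive to dilute quinine with longer off food, the singles by 30 minutes and the double by about 45.

That misleads only when an early score is taken to describe later ability. The sorter makes its decision at ten minutes, and nothing a worm would do afterward can change it.

Use a single matched time. Stagger transfers to unseeded plates so that every strain is tested at ten minutes, with buffer and 10 mM quinine. Score reversal within four seconds in at least 40 animals per condition across three days, and report the fraction failing at that dose and time.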